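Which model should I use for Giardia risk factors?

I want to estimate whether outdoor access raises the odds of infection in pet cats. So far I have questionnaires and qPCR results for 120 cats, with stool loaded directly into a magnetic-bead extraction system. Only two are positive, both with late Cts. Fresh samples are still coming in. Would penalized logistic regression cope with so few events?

Check the negatives before modeling, because no penalty recovers missed infections. Nearly all directly extracted cat stools can inhibit PCR. Spike your extracts with control DNA; a delay exceeding one cycle against same-run water indicates inhibition.

If they are inhibited, pretreat fresh stool in a hood, using compatible tubes. Shake 100 mg with 1 mL 2:1 chloroform:methanol, centrifuge, remove the liquids, and dry the solids at 40°C for extraction. This can remove about three cycles of delay. Validation is limited, so confirm that known positives amplify no later. Retest, dilute extracts that remain inhibited, and then fit your model.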